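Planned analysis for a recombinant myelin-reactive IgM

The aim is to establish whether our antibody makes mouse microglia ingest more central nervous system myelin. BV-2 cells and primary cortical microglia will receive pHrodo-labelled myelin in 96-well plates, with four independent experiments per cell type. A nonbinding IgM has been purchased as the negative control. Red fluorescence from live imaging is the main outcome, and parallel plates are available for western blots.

Control IgM can hold day-long myelin uptake below its basal level, so exceeding that control does not establish stimulation. With test antibody T, control C and vehicle V, T/C equals (T/V)/(C/V), and any fall in C/V inflates it. Vehicle will therefore be our reference for increased uptake.

**Layout.** All three conditions will appear on each plate, with cells, myelin and identical preservative-free buffer. Each IgM will be given at 20 and 80 µg/mL. Complement will come from 0.5% unheated serum.

**Measurement.** Images will be collected at two-hour intervals through 24 hours, since BV-2 groups can need more than ten hours to diverge. The outcome is the area under the background-subtracted curve.

**Estimation.** T/V, C/V and T/C will be formed within experiments. Each 95% interval will be exp(mean ± t × standard error), using natural log ratios and three degrees of freedom. We will also test whether each IgM's vehicle-normalized dose slope differs from zero. Cell types will be analysed separately, as the distortion may be greater in primary cells.

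**Decision.** The antibody counts as a stimulator only when the lower bound for T/V is above 1. It counts as specific when the T/C bound is also above 1. Success on T/C alone leaves stimulation unproven, and C/V will indicate whether suppression is responsible. All three ratios will be published.

**Verification.** A control that differs from vehicle will be compared with a second nonbinding IgM. Enhancement should vanish with unrelated membrane cargo and diminish with Fc blockade. Cytochalasin D can confirm internalization but cannot validate stimulation, because it blocks basal uptake too. CNPase blots will retain both controls and have their own C/V at each time point.

**Limits.** Support for suppression rests on one product in one laboratory, and the mechanism is untested. We will measure its size without assuming a correction factor.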